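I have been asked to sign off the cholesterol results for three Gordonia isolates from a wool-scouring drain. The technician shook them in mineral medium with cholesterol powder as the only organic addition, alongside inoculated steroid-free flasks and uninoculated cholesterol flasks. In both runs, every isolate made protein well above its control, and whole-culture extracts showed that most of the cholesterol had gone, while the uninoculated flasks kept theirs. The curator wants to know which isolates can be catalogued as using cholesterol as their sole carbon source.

A hurried review could wrongly mark these results as provisional because only powder was tried. That worry belongs to negatives. When a strain fails on a steroid, it may need methyl-β-cyclodextrin or tyloxapol, and I would have to try each before scoring it. Here I have no failures to explain. Every isolate showed repeatable net growth together with removal, without extra substrate, so the powder was adequately delivered. One working condition is enough. I will approve all three entries, note that cholesterol was supplied without a carrier, and order no further flasks.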